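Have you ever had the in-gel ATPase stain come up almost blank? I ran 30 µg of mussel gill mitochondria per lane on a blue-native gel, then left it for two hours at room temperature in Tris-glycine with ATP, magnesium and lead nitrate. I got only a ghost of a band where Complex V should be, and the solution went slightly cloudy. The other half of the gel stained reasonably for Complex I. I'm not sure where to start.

A nearly blank ATPase stain is common after blue-native, mostly because Coomassie inhibits the enzyme, and two hours is often too short. Your Complex I result suggests the prep is reasonable, so I'd work through these in order:

- Reduce the dye by switching to light blue cathode buffer a third of the way through, then stain for longer, overnight if necessary.
- Make the stain fresh, since precipitation uses up lead, although slight haze is common. Use 35 mM Tris, 270 mM glycine, 14 mM magnesium sulphate and 8 mM ATP. Check the pH is about 8.3 after adding ATP, which acidifies it, then slowly add lead nitrate to 0.2%. Avoid old ATP and traces of phosphate, and presoak the gel in plain Tris-glycine for an hour or two.
- Load more, trying 60 and 100 µg, as crude gill preps contain plenty of non-mitochondrial protein.

The quickest check is a lane of mammalian heart mitochondria. If that fails too, blame the stain or dye. If only the mussel fails, blot for the beta subunit to see whether intact Complex V is there. If it is, move to high-resolution clear-native, which gives much stronger activity. If you see free F1, try clear-native before blaming the prep, since Coomassie can detach F1 from Fo in some samples.

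Photograph against black, since white bands vanish on a light box, and stop with 50% methanol, because acid fixative dissolves the lead phosphate.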